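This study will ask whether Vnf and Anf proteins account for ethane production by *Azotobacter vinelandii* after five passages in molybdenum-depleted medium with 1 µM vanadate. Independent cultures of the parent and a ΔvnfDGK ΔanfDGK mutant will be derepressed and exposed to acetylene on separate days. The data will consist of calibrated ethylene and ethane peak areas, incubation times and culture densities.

The primary analysis will determine whether the mutant is a valid negative control. We expect it to fail, because prolonged Mo starvation with vanadate leaves it producing both gases at about parental levels. Ethane therefore cannot demonstrate Vnf or Anf activity, and equal output cannot show that those proteins are idle in the parent.

Each day will include both strains with and without 1 µM Mo, cell-free blanks and a ΔnifDK culture. We will subtract only the cell-free values, normalize to time and density, and calculate 100 × ethane/ethylene. Expected values are roughly 0.6% for depleted mutant and parent and 1% for depleted ΔnifDK. With Mo, mutant and parent should give about eightfold more ethylene and no detectable ethane. Any nondetection will be reported with its detection limit.

PCR, cellular ICP-MS, and immunoblots for NifDK, VnfK and VnfG will document genotype, depletion and protein content.

We will accept the depleted mutant as a negative control only if it is at background while the parent is active. If it is active, we will report it as an active strain and attribute ethane to Vnf or Anf only with independent evidence.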